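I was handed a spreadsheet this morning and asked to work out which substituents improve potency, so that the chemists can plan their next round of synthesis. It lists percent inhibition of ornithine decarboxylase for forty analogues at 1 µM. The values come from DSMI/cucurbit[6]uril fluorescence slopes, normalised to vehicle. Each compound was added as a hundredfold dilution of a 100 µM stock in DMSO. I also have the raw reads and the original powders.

Before I model anything, I need to know whether these wells could report activity. They held 1% DMSO, and DMSO competes with the dye for cucurbit[6]uril. Using 1/(1 + DMSO%/0.056), I estimate that only a twentieth of the signal survived. Vehicle normalisation would just divide one tiny slope by another, so my substituent trends could be noise.

I'll look for dim first reads, then titrate DMSO against dye alone and against the complex with and without saturating putrescine. About 0.005% should preserve the response, but support for that number is slim, so I want our own limit.

The repair looks easy at this dose. Fresh 20 mM stocks, diluted through buffer, deliver 1 µM at 0.005%. Anything water-soluble can skip DMSO altogether. For the awkward compounds, I'll run the reaction separately and dilute timed samples 200-fold from 1% into reporter, provided matched standards show detectable product.

Without enzyme, I need near-normal brightness and a normal putrescine response with vehicle and with every analogue. The chemists will get recommendations from the repeated measurements.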